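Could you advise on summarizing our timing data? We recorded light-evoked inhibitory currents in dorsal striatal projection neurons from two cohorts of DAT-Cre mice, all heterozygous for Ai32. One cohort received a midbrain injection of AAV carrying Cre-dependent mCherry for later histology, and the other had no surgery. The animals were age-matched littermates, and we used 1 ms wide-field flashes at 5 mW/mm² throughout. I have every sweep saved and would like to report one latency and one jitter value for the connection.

The usual approach is to pool the cohorts and summarize across cells, and its flaw is that it can blend two different latencies when ChR2 has been delivered in two different ways. Reporter expression can give later onsets than viral expression, presumably because axons with less opsin reach threshold later. Under strong flashes that delay is nearly constant, so it shifts the mean while jitter stays similarly low.

Your virus, however, carries only mCherry. Every animal gets its ChR2 from one copy of Ai32, so there is no difference in expression route to produce an offset. Expect matching latencies and matching low jitter, and go ahead with pooling.

1. Confirm from your records that temperature, blockers and the interval between flashes were the same throughout, as you would for any combined data set.
2. On each sweep, measure the time from the start of the flash to the start of the current, using one onset criterion for all cells. Count failures separately.
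3. Plot these times in sweep order for each cell. A steady drift would exaggerate jitter, whereas a fall in amplitude alone need not affect timing.
4. Calculate each cell's mean latency and the standard deviation of its single-sweep latencies. The latter is its jitter, which you cannot recover from an averaged trace.
5. Display the cells with a different symbol for each cohort, as a routine check for effects of surgery or recording day.
6. Combine the cohorts and report the average latency and average jitter, each with a confidence interval and the numbers of cells and mice.

No correction is needed for the injected animals. State in your methods that ChR2 came from Ai32, so that readers compare your latency with an appropriate reference. You would need to split the latencies if you later added mice whose ChR2 came from a virus.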